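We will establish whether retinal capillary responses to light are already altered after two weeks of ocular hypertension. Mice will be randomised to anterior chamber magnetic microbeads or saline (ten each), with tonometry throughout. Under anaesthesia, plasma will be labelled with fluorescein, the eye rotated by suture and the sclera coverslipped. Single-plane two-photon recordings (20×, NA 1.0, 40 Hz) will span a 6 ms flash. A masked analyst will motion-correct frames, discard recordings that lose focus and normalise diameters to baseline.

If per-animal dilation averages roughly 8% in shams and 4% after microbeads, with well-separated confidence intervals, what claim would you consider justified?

You could justifiably claim that light-evoked retinal capillary dilation is already impaired, by roughly half, after two weeks of microbead-induced ocular hypertension in anaesthetised mice, provided tonometry confirms the pressure rise.

The comparison is randomised, the analysis is masked, and the animal is the unit of replication, so the separated intervals are not an artefact of counting many vessels per eye. Recording at 40 Hz easily resolves a dilation that develops over seconds.

Because the diameter changes are only fractions of a micrometre, movement out of a single plane could distort individual traces. To create this difference, however, it would have to be tied to the flash, differ consistently between groups and survive both motion correction and masked rejection of defocused recordings. That is unlikely with identically stabilised eyes. Anaesthesia, eye rotation and the imaging laser may influence the absolute response, but both groups share them.

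The result places the deficit at or before two weeks. Its mechanism and its timing relative to neuronal dysfunction are separate questions.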